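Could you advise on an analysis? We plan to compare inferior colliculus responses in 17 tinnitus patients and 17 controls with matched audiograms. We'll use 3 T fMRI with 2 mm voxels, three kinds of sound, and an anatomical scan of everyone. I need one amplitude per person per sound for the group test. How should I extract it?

Hearing loss is the usual worry, but your matched audiograms address it. I'd look instead at having to pick one of several defensible measuring procedures, because scatter within a procedure can't show how far another would move the answer. Spectrometers with different optics can each give steady readings of crop water while disagreeing with each other.

Your instrument is a boundary around roughly 30 voxels, and using just one could make a group difference look too secure. A tinnitus increase seen with hand tracing and the top 10% of voxels can be lost with a template and fixed voxels. The evidence is modest and the reason unknown, but the boundary seems to count most, and can affect patients more than controls.

So make both masks, tracing blind to group, and name the primary analysis beforehand. Within each, choose the top 10% per sound, then by one F-test over all sounds. Report all four comparisons, and test whether traced-minus-template amplitudes differ between groups. Trust an increase only if it is similar under both boundaries.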